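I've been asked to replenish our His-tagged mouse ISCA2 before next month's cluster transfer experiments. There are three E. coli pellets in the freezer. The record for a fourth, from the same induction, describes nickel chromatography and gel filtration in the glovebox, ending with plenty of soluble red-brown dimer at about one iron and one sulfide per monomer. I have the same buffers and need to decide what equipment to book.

Is there any reason to leave the glovebox? I'd have one with tagged mouse ISCA1, which can fall out of solution anaerobically while keeping its [2Fe–2S] cluster on the open bench. Experience with that varies between labs, so I should go by how our own construct behaves. This is ISCA2, which purifies well without oxygen, and this very induction has already given soluble, loaded dimer that way. I'll book the box, repeat the recorded procedure, and check the spectrum, iron and sulfide as usual. The transfers will be anaerobic too.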